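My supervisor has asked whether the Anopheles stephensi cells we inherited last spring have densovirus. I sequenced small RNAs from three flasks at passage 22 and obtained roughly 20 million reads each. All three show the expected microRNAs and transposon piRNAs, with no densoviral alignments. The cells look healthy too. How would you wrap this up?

You need one more experiment, because the answer is still undetermined. Healthy-looking cells can carry densovirus without making viral small RNAs, even if the same line makes them abundantly elsewhere. Nobody knows how common that is, and replicate flasks would share the blind spot.

Take DNA from your current cells and PCR-amplify two separate parts of the viral genome. Run a host gene, a positive control and a no-template reaction alongside. If both viral products are confirmed, report the stock as positive. If both are absent and the controls behave, report "virus not detected."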